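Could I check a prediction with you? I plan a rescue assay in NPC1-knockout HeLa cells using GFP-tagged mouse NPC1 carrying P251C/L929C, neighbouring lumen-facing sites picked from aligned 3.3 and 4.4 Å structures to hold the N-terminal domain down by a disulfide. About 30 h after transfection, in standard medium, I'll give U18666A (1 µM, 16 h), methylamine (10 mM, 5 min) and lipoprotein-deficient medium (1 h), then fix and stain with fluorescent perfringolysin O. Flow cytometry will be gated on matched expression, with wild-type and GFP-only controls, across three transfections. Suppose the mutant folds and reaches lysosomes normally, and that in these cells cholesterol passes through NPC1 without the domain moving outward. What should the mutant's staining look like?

U18666A blocks NPC1, so after 16 hours all the groups should have cholesterol-loaded lysosomes. The methylamine pulse raises lysosomal pH and helps release the trapped, weakly basic drug. During the hour in lipoprotein-deficient medium, cells with working NPC1 can export that cholesterol with little more arriving, and perfringolysin O reports what remains. GFP-only cells should stay bright, while wild-type cells become dimmer.

Your mutant folds, reaches lysosomes and is compared at matched expression. The tether would only cost it activity if the N-terminal domain had to move outward, and you've supposed it doesn't.

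What if the cysteines fail to pair in most molecules? That's possible with sites chosen at those resolutions, although the oxidising ER favours pairing of nearby luminal cysteines. To change the staining, though, tethered and untethered molecules would need to transport differently, and under your assumption both work. Any mixture gives the same result. The bonded fraction would matter if you later argued backwards from rescue to the mechanism, but it doesn't enter this prediction.

So I'd expect the mutant to rescue across your three transfections, with low perfringolysin O staining, about the same as wild type and clearly below the GFP-only control.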